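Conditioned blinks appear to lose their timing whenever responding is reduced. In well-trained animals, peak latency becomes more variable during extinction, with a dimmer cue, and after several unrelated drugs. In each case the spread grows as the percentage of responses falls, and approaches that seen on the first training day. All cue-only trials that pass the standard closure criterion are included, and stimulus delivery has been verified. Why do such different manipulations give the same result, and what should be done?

The common factor is probably the scoring. As true responses become rarer, small random eyelid movements make up more of the trials passing criterion, so the spread approaches that of day one, when nearly all are background.

1. Score cue-free periods identically to measure that background.
2. Plot amplitude against peak latency, looking for scattered small events. Plot latency histograms per trial delivered and subtract the background. A shrinking peak of constant position and width suggests timing is intact.
3. Dilute well-trained trials with cue-free segments to match each response rate, and see whether this reproduces the spread.
4. Include trial amplitude when modeling latency. This leaves the extra scatter, so compare spread with a stricter threshold and among amplitude-matched responses, because small blinks also have noisier peaks.

If trials are scarce, use each animal's unthresholded average trace. Claim a timing effect only where broadening exceeds what background and amplitude predict.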